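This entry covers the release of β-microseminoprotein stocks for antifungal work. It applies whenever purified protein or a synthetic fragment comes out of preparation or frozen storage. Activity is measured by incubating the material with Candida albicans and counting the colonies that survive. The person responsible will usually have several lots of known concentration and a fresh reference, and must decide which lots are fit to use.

Never reject a lot on a comparison with buffer alone. Bound calcium blocks killing, and it can persist through neutral dialysis and in acidic buffer with no added calcium. The deciding test includes EDTA.

1. Prepare replicate tubes of about 10,000 cells in low-salt buffer at pH 4. Match volume and pH, since calcium inhibition depends on acidity.
2. **Test each lot both alone and premixed with equimolar EDTA**, for example 25 µM each. These show its present and recoverable activity.
3. Include buffer-only and EDTA-only controls, which lots may share. The latter prevents you from crediting the peptide with chelator toxicity.
4. Include known active peptide of the same sequence with EDTA to confirm the dose and timing.
5. Incubate for four hours at 37°C and plate. Shorter incubations need validation.
6. Calculate percent killing as 100 × (1 − treated colonies / control colonies). Pair peptide alone with buffer, and the premix with EDTA alone.
7. Take the pass mark from fresh peptide of that sequence, because fragments vary in potency. Keep lots passing either way, and mark those requiring EDTA. For chelator-free experiments, only the peptide-alone result counts.
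8. Confirm a rescue by adding 0.5 mM calcium chloride to one premix and 0.5 mM magnesium chloride to another. Only calcium should abolish killing, although variants with substituted acidic residues may resist it at pH 4.
9. Retest failures with a twofold molar excess of EDTA and a matching control. Discard only after repeated failure while the positive control kills and EDTA alone is harmless.

Trace calcium is the inferred cause of storage losses, and neither their speed nor the completeness of recovery is known. Record both results at every check to follow your own stocks. EDTA will not repair degraded material.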